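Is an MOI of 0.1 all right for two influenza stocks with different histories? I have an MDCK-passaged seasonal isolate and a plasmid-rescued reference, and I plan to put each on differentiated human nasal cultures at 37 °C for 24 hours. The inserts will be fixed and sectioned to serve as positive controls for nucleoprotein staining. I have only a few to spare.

Yes, that dose is fine. Stock history matters when you rank viruses by multicycle growth, since a passaged isolate can look weaker than a rescued one at 0.01 or 0.1 and level with it at 0.001. That job needs several doses. Your inserts, though, are staining controls. They only have to contain antigen-positive cells, and a flatter growth curve would alter nothing you conclude from them. Infect at 0.1, keep an uninfected insert as your negative control, and fix at 24 hours as planned.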